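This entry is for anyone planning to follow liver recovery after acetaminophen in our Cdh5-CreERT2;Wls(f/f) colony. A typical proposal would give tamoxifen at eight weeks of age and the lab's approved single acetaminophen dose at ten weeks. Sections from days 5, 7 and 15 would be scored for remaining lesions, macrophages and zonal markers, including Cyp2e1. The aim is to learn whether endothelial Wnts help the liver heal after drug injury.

First establish how much damage each genotype sustains. Prior loss of endothelial Wls prevents detectable injury from a single CCl4 dose. Whether that extends to acetaminophen is unsettled, so check before treating a small late lesion as good healing.

1. Pilot the proposed schedule with about three mutants and three Cre-only littermates, plus mutants given vehicle in place of acetaminophen. The last group shows what deletion does by itself.
2. Measure ALT/AST on days 1 and 2, and necrotic area on day 2. Do not substitute the width of the Cyp2e1 band. Zonation mutants can keep stained cells yet escape damage, or have altered pericentral markers yet be fully injured.
3. Keep the schedule if injury matches, since both genotypes then have a comparable amount to repair.
4. If mutants are less injured, first try reversing the order. Give acetaminophen to animals with no previous tamoxifen, then give tamoxifen intraperitoneally at 250 mg/kg daily for three consecutive days. Wls is then intact when the drug arrives. Treat the Cre-only mice in the same way.
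5. Repeat the early measurements on the new schedule. If a gap remains, report it and do not ascribe later differences to healing alone, because the groups started from different lesions.
6. In the main cohort, record early ALT/AST again, stain for F4/80 on day 5, and stain for glutamine synthetase, Cyp2e1 and E-cadherin on days 5, 7 and 15. This ties the recovery readings to a measured injury.
7. Compare each genotype with its own vehicle group. Deletion alone disrupts these zonal markers by two weeks, so an abnormal pattern does not by itself show failed repair.

If you cannot spare animals for a pilot, schedule acetaminophen first and tamoxifen afterwards, and measure early injury in the main cohort.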